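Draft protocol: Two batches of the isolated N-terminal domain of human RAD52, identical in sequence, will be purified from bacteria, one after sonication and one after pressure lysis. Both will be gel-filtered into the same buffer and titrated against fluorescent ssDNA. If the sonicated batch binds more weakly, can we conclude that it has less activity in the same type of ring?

Comments: A bulk affinity can differ between samples merely because they contain different proportions of two assemblies. Full-length RAD52 can mislead in this way, since C-terminal deletions may replace tight-binding open rings with weaker closed ones. That mixture isn't seen in every lab, so such preparations need checking by cation exchange and electron microscopy before matching forms are compared.

For proportions to shift, though, two forms must be available. The isolated N-terminal domain makes only closed rings, so these batches already match. Your conclusion would hold for the batches tested, and the ordinary comparison is sound.

1. Measure both protein concentrations by the same method.
2. Titrate them side by side in replicate, keeping the probe well below Kd.
3. Fit the curves and report the apparent affinities with their uncertainties.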